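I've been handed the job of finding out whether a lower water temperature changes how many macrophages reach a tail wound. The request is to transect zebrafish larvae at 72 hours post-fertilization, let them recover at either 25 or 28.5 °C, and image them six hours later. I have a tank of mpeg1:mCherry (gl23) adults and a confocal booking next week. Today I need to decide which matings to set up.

I'll need mpx:GFP (i114) partners, because gl23 lights up some neutrophils as well. If cooling only delayed those, my red count would drop and I would wrongly blame macrophages. With this pairing, perhaps one labeled cell in seven will carry both colors. Reversed-color lines overlap much less, but the evidence is narrow, so I'll measure it myself.

I'll keep double carriers for the experiment and single carriers for thresholds and bleed-through. Then I'll take full-depth stacks in both channels and score individual slices between the vascular loop and the cut.

My macrophages will be the red-only cells, R, including those with just green inclusions. My neutrophils will be the green-only cells, G, plus those filled evenly with both colors, D. I want D/(R + G + D) at each temperature, and D/R will show how far red alone would have overshot.

I'll also film a few tails to see whether D cells are rounder, faster and straighter-moving. If temperature matters, I'll confirm it with csf1r fish, ignoring their pigment cells.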